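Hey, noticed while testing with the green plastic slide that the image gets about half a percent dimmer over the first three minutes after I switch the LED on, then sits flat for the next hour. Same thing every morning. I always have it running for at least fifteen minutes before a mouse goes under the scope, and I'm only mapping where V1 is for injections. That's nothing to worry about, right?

Right, that's nothing to worry about. LEDs lose a little output as they warm up, then hold steady once they reach operating temperature, which is just what you're seeing. Yours settles in three minutes and you give it fifteen, so the drift is over well before you image.

Even if you started early, a slow half percent change would barely affect a V1 map averaged over repeated stimuli. Keep your routine as it is and go ahead with the mapping.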